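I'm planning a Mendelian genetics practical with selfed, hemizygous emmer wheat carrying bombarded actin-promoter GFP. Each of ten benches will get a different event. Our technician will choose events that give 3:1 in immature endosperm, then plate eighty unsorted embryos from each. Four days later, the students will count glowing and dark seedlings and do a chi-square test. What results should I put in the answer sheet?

The technician and the students will be counting different tissues. A visible ratio reflects both who inherited a gene and where it is switched on, so it needn't carry over between tissues even when inheritance is perfectly regular.

With this material, the error has a known direction. Fluorescent endosperm overpredicts fluorescent seedlings by about a tenth overall, despite the constitutive promoter. The reason is unsettled, though silencing is a plausible one. Nor can you just lower the expected sixty glowing seedlings to fifty-four, because many events agree almost perfectly while an occasional one gives no glowing seedlings. Even with every event chosen for 3:1 in endosperm, it would be unsurprising if a couple of benches got something else. Those students might blame their counting or decide that the gene wasn't transmitted.

Write the answer sheet after a trial run of each event. Have the technician isolate embryos 20–25 days after anthesis, from both bright and dark grains, and germinate them in numbered positions. Record each grain as positive in both tissues, endosperm only, seedling only, or neither. Test the tissues separately against 3:1, rejecting it when chi-square exceeds 3.84, and inspect the pairs too, since equal totals can hide mismatches.

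Put "about 60 glowing to 20 dark" only for events whose seedlings support it. If you hand out any others, give their own measured expectation, and use PCR on the dark seedlings to show which are silent carriers.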